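A marker is known to be exclusive only among the things it was tested against. New material may contain others that carry it.

Ecologists detect the diatom genus Pseudo-nitzschia with supposedly specific PCR primers. In Arctic water, those primers also amplify a diatom from another genus. Its product has a plausible length, so it passes as an extra species.

Immunologists discard CD14-positive cells to remove monocytes from an analysis. In human liver, some T cells also carry CD14, probably picked up from their neighbours, and are thrown out too. Both rules catch a bystander whose abundance varies between samples.

Exercise

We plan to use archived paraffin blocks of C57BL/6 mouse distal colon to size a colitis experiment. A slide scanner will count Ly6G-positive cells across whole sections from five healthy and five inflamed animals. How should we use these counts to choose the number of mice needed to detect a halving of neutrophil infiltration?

Solution

The calculation assumes that an antibody trusted in blood selects just one cell type in gut. Here the potential bystander, like the second diatom or the liver T cell, is the colonocyte. Colonocytes can multiply during inflammation or disappear with ulceration, so including them would inflate the counts and distort their variance. Halving the neutrophils would not halve the total, and the experiment could be too small.

Ly6G is not specific to neutrophils in mouse colon. In BALB/c mice, frozen distal epithelium stains strongly even in health, while proximal epithelium barely stains. Suspect the same in these blocks, and settle it by staining healthy proximal, healthy distal and inflamed sections for Ly6G, neutrophil elastase and E-cadherin, with DAPI. Rows of Ly6G-positive epithelial cells would confirm it. Count elastase-positive, E-cadherin-negative cells per millimetre of muscularis mucosae, and calculate the group size from the mean and between-mouse variance of those counts.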